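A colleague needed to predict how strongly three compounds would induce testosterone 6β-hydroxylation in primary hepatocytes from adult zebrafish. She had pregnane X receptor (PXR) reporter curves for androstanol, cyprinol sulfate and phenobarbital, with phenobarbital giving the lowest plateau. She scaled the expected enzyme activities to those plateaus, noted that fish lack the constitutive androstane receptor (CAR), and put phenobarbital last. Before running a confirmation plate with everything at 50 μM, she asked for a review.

Reporter curves arise when a compound activates a receptor in an engineered host cell. Hepatocyte activity also depends on uptake, metabolism and enzyme production. The reporter therefore gives a rough guide to active concentrations but can put the maxima in the wrong order.

Her prediction should change. Despite the absence of CAR, expect millimolar phenobarbital to give about twice the activity of androstanol, and expect little from cyprinol sulfate. Hepatocytes may clear steroids and bile salts quickly, although that explanation is untested and the ranking rests on limited evidence.

Her plate would also falsely confirm phenobarbital's weakness, since its half-maximal concentration is near 1 mM. She should run it up to about 3 mM, bracket 20 μM widely for androstanol, and center the bile salt series on its reporter midpoint. After 48 hours, with vehicle and viability controls, she should fit each curve and compare midpoints and maxima separately. If a strong reporter agonist disappoints, she can check for depletion by measuring the parent compound in the medium.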